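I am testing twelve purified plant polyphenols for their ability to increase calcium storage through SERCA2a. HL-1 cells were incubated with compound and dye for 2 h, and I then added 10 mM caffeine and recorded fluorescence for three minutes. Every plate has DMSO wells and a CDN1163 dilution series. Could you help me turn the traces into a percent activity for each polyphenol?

Make DMSO your reference. Calculate ΔF as peak minus baseline, then report 100 × ΔF / mean same-plate DMSO ΔF. CDN1163 raises the peak, but it can also stretch half-decay from a few seconds to nearly a minute, possibly by slowing Na⁺/Ca²⁺ exchange. That may inflate its amplitude, so calling it 100% could undervalue your polyphenols.

In every well, also time the fall from the peak to baseline + ΔF/2, and flag marked slowing as confounded. Evidence for this effect is narrow, so check its size in your own dilution series.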